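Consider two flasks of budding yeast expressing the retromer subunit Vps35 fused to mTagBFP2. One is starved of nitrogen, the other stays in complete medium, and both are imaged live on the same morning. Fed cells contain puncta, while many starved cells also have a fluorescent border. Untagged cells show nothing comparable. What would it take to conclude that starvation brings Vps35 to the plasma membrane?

Begin with the possible sources of light at the border. As bookkeeping, write border signal = A + R + T, where A is autofluorescence, R is the protein's real surface pool, and T is surface signal caused by the tag. We want the change in R.

Untagged cells account for A. Subtracting fed from starved then leaves ΔR + ΔT, which equals ΔR only if T is constant. With mTagBFP2, that assumption fails, because many of its fusions show false plasma membrane signal that comes and goes between experiments. This behavior is known only qualitatively and is untested under starvation, so we cannot supply a correction for T.

A membrane marker cannot separate R from T, since both lie in the same place. Growth measures neither, and moving the tag to the other terminus retains the source of T.

It follows that we must change the fluorophore. Substitute GFP while fixing promoter, linker, terminus and copy number. Because T fluctuates, image both versions side by side, fed and starved, on at least three days, and score the fraction of bordered cells for each day. An unrelated mTagBFP2 fusion may reveal T, but cannot prove it absent from Vps35.

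A real ΔR should survive the substitution, so claim movement only if borders repeatedly follow starvation with both tags. Borders exclusive to mTagBFP2 indicate a probable artifact. Before testing, report the border with that caveat and infer no trafficking.

A false border need not invalidate the puncta, so assess them against endosomal and other punctate markers in about 30 cells in each of three replicates. Count pairs sharing a z-section and more than half their area. For each channel, overlap = paired puncta / all puncta. Unequal brightness leaves extra puncta unpaired, so in that case use the sparser channel. Seek above 44% for the expected compartment and below about 5% for others, grouping late Golgi with early endosomes.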